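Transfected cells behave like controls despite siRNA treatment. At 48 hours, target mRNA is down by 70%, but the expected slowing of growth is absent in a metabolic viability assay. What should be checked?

Check the protein first, since a 70% drop in mRNA at 48 hours can leave enough to sustain growth. In order of likelihood, the explanations are:

1. Too much protein remains. Blot at 48, 72 and 96 hours against a dilution series of control lysate. If depletion is slow, retransfect on day three. If it plateaus, optimise delivery and try two or three independent siRNAs at 10 to 25 nM, aiming for at least 80% protein loss.

2. Growth has had no chance to diverge. Cells need two or three doublings after depletion, so follow them for five or six days. Seed sparsely enough that controls finish below 80% confluence.

3. The assay hides the effect. Metabolic signals saturate, and arrested cells can enlarge and produce more signal each. Count nuclei or measure incorporation after a two-hour EdU pulse.

4. The gene is dispensable under these conditions. Check DepMap for your line, and consider paralogue compensation or, for growth signalling targets, reducing serum.

One time course with parallel wells for blotting, counting and the metabolic assay should separate these. Include untreated cells, a non-targeting siRNA and PLK1 siRNA as a positive control. If protein persists or growth stays normal, use CRISPR interference or a pooled knockout before concluding that the target is unnecessary.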